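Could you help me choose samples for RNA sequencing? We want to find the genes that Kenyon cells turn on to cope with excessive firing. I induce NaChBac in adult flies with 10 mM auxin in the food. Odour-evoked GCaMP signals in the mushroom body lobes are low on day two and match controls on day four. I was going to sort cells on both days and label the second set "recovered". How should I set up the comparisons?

Establish firing before you label or sequence anything. Lobe calcium can normalise while NaChBac-expressing Kenyon cells barely spike, so your genes might reflect prolonged silencing.

On both collection days, patch about ten somata per group in vivo, including auxin-fed controls without NaChBac. Plot fast spikes against injected current, leaving out plateaus longer than 100 ms. Without a rig, average odour ΔF/F over every cell body, responsive or not.

Then compare each day's RNA with its matched control. If spiking is suppressed, studying excessive firing will require a different, similarly validated manipulation.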